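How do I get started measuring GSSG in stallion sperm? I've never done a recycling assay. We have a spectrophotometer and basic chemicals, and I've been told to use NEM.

Start with GSSG standards, around 0.1 to 2 µM. You'll need glutathione reductase, NADPH and DTNB. In a 1 mL cuvette, use 100 mM phosphate (pH 7.5), 1 mM EDTA, 0.2 mM NADPH, 0.1 mM DTNB and 100 µL standard. Add about 0.3 units of reductase and follow 412 nm for three minutes, plotting slope against concentration.

Next, spin sperm out of seminal plasma and resuspend about 100 million in 200 µL saline with 10 mM NEM, which prevents GSH oxidation. After five minutes, add TCA to 5% and spin.

Leftover NEM inhibits the reductase, so wash the supernatant with ether five to ten times in a fume hood, then blow off the residue with nitrogen. Process standards identically and include a spiked sample. If the signal is low, use more cells. If processed standards run much slower than plain ones, suspect leftover NEM, acid or solvent. For solvent, try four five-volume washes with 1-octanol, which barely dissolves in water, then neutralize.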